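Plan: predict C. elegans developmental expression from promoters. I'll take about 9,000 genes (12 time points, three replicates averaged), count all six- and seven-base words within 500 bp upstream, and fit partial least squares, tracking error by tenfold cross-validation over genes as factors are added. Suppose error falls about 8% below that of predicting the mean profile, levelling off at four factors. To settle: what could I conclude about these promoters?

Let's start with the dimensions. We have 4,096 six-base words and 16,384 seven-base words, so roughly 20,000 features for 9,000 genes. Partial least squares could certainly fit noise in the training set, but we measure error on genes it has never seen. If promoters were unrelated to expression, added factors would tend to make that error worse than the mean profile's. Choosing four factors from the same curve adds a little optimism, but one choice on a plateau, with this many genes, will not manufacture 8%. We just need any expression-based feature selection to stay inside the training folds, and the plan involves none.

Next we ask whether the held-out genes are really new. Recent duplicates can share both promoter sequence and expression, and close divergent neighbours can share part of their upstream window. To explain the whole gain, such pairs would need to be numerous and well predicted. They are a minority, and four factors have little capacity to memorise many separate pairs, so we expect slight inflation at most. Keeping relatives and neighbours in the same fold would measure it.

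We should also consider whether every window is a promoter. Roughly 15% of worm genes lie in operons, and the downstream members are usually driven from further away. That should mostly dilute the signal, so it does not undermine a positive result.

We can therefore conclude that short-word composition in these 500 bp regions carries real, modest information about developmental expression, and that it generalises to other genes. That information may include base composition as well as binding sites, and overall expression level as well as timing unless each gene's profile was centred. The four factors summarise what this linear model can extract and need not represent four regulators. Likewise, 8% is no ceiling on promoter control, since word counts discard position and spacing. Heavily weighted words are reasonable candidates for reporter tests.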